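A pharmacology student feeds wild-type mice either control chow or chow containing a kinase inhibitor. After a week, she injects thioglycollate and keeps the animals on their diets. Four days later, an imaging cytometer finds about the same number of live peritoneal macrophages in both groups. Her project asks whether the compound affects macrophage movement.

**Question 1. Has she shown that movement is unaffected?**

She has not. At steady state, population size is the arrival rate divided by the per-cell loss rate, so a drug that halved both would leave the reading unchanged. Such cancellation is plausible, though unproven, and she must test movement more directly.

**Question 2. Which experiments should come next?**

She should randomize each diet group on day 4 to intraperitoneal LPS (1.25 µg in 250 µL) or PBS and lavage after four hours. A pilot must first show that LPS clearly lowers control counts. She then models log counts with diet, stimulus, and their interaction. The exponentiated interaction, Q, is the LPS/PBS ratio on inhibitor divided by that on control chow. A Q above 1 suggests hindered departure. Whatever she finds, she should also compare basal and MCP-1-driven transwell migration in cells that never met LPS, maintaining their drug exposure.

**Question 3. What would settle the matter?**

Movement is altered if Q's confidence interval excludes 1 and the transwells agree. Calling it unaffected requires both assays' intervals to lie within equivalence margins chosen beforehand.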